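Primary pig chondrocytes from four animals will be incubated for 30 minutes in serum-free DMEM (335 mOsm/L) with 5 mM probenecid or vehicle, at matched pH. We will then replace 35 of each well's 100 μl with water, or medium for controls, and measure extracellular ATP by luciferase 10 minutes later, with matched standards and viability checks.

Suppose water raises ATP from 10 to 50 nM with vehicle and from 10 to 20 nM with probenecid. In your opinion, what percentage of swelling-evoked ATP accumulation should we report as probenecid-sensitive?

The comparison depends on both groups receiving the same swelling stimulus, so the drug's own osmotic contribution is worth checking. Probenecid at 5 mM adds roughly 5–10 mOsm/L, including its counterion. Replacing 35% of the volume with water takes vehicle wells from 335 to about 218 mOsm/L, and probenecid wells from at most roughly 345 to 224. The fractional drop is identical, and the cells have had 30 minutes to adjust to the slightly higher starting value. Even comparing final osmolarities alone, the difference is only about 6 mOsm/L against a drop of nearly 120. The response would need an implausibly sharp threshold for that to remove three quarters of it.

The assay could also mislead, because lowering the salt concentration changes luciferase output and a millimolar drug could affect the enzyme. Standards matched for dilution and drug correct both effects, and the equal 10 nM baselines are reassuring. Likewise, ATP released by pipetting is represented in your medium-exchange controls, while the viability checks address appreciable lysis.

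Adding water also dilutes probenecid to 3.25 mM during the challenge. That could leave inhibition somewhat short of maximal, but it does not invalidate the fraction suppressed by this treatment. It simply belongs in the methods.

I would report 75%. Swelling adds 40 nM with vehicle (50 minus 10) and 10 nM with probenecid (20 minus 10), so the sensitive fraction is (40 − 10)/40. Comparing the raw 50 and 20 nM values would give 60%, but that includes basal ATP. Describe it as 75% of swelling-evoked extracellular ATP accumulation at 10 minutes being probenecid-sensitive. That wording is appropriate because accumulation reflects both release and breakdown, and probenecid acts on several channels and transporters, so the figure cannot be assigned to pannexin 1 alone.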